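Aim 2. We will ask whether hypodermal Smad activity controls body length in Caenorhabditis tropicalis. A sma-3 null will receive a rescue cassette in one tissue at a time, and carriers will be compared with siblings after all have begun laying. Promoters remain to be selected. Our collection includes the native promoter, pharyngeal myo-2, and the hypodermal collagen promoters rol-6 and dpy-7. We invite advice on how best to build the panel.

Reviewers often object that rescued animals merely mature sooner, but waiting until all are laying largely answers that.

My concern is that the promoters are catalogued by anatomy alone. Rescue requires enough protein at the relevant stage, and a driver with quiet periods may not provide it. Your two hypodermal candidates should both oscillate with molting. In C. elegans they can correct a collagen defect yet leave a Smad mutant short, perhaps for this reason, though the link is untested. If that happened here, you might report an evolutionary shift in the site of signaling that was really a property of your vectors.

I can't say that it will happen. The C. elegans findings vary between groups, and your species needs its own comparison.

Please add the tropicalis elt-3 promoter as the primary hypodermal driver, and verify its expression pattern. Test it against at least one collagen promoter, holding cassette and allele constant and establishing several lines of each. Judge the gains against native-promoter rescue, allowing that elt-3 may restore only part of the length.

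Please also drop the restriction to one tissue at a time. An apparently inert hypodermal construct can add substantially to pharyngeal rescue. Inject myo-2, with a marg-1 counterpart if available, both alone and together with any such construct, and commit to that comparison before declaring the hypodermis uninvolved.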